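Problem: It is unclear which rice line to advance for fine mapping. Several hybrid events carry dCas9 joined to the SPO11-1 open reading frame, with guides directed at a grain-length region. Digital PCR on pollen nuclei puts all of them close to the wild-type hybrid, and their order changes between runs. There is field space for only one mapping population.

Likely causes: The fusion may be inactive, and the ranking may largely reflect typing errors. Picking the highest raw value could simply select noise.

Remedy:

1. Inspect the vector first. If SPO11-1 came from cDNA, replace it with the intron-containing gene. With the maize ubiquitin promoter, expect the genomic fusion to support rice meiosis and the cDNA fusion to do little or nothing. Other promoters need their own test.

2. Prove function before ranking anything. Transform callus from seed of a spo11-1 heterozygote and genotype the regenerants. Homozygous mutants should be fertile with the fusion and sterile with dCas9 alone. Confirm that the protein is intact in anthers, because a released SPO11-1 fragment could also restore seed set.

3. Generate many hybrid events. Assay full-length protein, every guide individually and target occupancy by ChIP-qPCR. Expect very few events to pass everything.

4. Run candidates, the wild-type hybrid and combined pollen from both parents together. Recombinants in the combined sample are spurious, typically a few per thousand, which is enough to rival the real signal. Drop probes with poor allele separation. Load 1,000–2,000 nuclei per 26,000-partition well, and assume that only a fifth will be genotyped.

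5. Express each rate per genotyped nucleus, and rank by (candidate − background)/(wild type − background). List the raw ratio as well, remembering that it is biased toward one. Propagate error from all three counts. If wild type cannot be distinguished from background, collect more nuclei before choosing.

6. Retest the leading line in offspring still heterozygous across the region, including siblings with the fusion but no guides. Confirm the baseline in F2 plants at two meioses each.

Limits: Support for stimulation is slender, and findings conflict between laboratories. Commit the field only after your own retest, and otherwise size the population for normal recombination.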